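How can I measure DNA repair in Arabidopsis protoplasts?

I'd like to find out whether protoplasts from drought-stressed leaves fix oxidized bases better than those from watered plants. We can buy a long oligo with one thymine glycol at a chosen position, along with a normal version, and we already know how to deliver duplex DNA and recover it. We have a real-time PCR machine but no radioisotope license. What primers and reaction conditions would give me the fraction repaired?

The natural first attempt is to stop a primer several bases short of the damage and make the polymerase copy through it. Unfortunately, thymine glycol is a leaky obstacle, so you can see several percent apparent repair when none has happened.

**Let the primer cover the lesion and finish one base beyond it.** With the lesion at template position n, the next-to-last base is an A facing n, and the last faces n−1. You might expect this to bridge the damage, but it holds damaged DNA back by some five to six cycles. The end may behave like a mismatch, though that is untested.

**Use Taq without proofreading.** A proofreading enzyme shrinks that delay to about one cycle.

Then work through the rest:

1. Prevent the complementary strand from amplifying by blocking its 3′ end and leaving out the other primer's site.
2. Calling the lesion 0, try primer ends from −1 to +2 on both pure oligos. Support for +1 is limited to one sequence context, so keep whichever separates them best while amplifying the normal oligo well.
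3. Use ten cycles descending from 64 to 60 °C, followed by thirty at 60 °C.
4. Titrate from 1 attomole to 1 femtomole. Too little risks false positives, and too much amplifies during touchdown.
5. If you need more separation, make the final base a locked nucleic acid. One slows amplification, and two nearly stop it.
6. Process the normal duplex in parallel, and measure a lesion-free reference region on each substrate. Calculate ΔCt = Ct(test) − Ct(reference), then ΔΔCt = ΔCt(sample) − ΔCt(normal).
7. With near-perfect doubling, f = 2^(−ΔΔCt). Repair is (f − b)/(1 − b), where b is the untreated damaged duplex's f.
8. Verify that known mixtures resolve the differences you expect.

Prepare stressed and watered protoplasts side by side, since cell batches can differ. Your answer will describe repair of introduced DNA, which may differ from repair in plant chromatin.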